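Separation steps break fragile associations, which then seem never to have existed. When antibody fragments bound to influenza vaccine antigen are purified for electron microscopy, the weakest binders possibly detach on the way. Sites that the immune system does recognise can then be missing from the finished map.

Likewise, two proteins that attract each other by charge can come apart during gel filtration. Buffer salt weakens their grip while the column draws them away from each other, and working partners are scored as non-binders.

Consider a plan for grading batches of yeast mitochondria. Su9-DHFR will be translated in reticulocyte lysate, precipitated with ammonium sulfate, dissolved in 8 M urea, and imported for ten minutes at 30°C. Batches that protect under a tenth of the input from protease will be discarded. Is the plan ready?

This protein is likewise taken from the mixture where it found its partners, and lightly held ones may stay behind. The precursor resembles the antigen or either column protein, and its partners are lysate targeting factors. Import will read low, and sound batches could be thrown away.

The plan needs changing. Precipitation with urea denaturation reduces import of this strongly targeted fusion, probably by removing those factors. Omit both steps. Prewarm 50 µg of mitochondria for ten minutes with 2 mM ATP and 2 mM NADH, add undiluted lysate last to 1% by volume, and mix immediately. Set the pass mark with a trusted batch assayed this way.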